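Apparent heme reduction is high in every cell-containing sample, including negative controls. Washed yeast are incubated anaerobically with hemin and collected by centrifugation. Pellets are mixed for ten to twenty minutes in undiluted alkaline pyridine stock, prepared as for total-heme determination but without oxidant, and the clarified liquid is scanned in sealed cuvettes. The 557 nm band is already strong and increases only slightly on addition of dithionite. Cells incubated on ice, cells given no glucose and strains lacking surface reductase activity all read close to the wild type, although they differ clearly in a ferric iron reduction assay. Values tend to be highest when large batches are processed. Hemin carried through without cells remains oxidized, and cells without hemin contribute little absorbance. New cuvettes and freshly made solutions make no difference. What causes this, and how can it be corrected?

The heme is most likely being reduced during extraction. Total-heme reagent is typically 40% pyridine, which probably damages membranes, releasing glutathione and other reductants that readily reduce pyridine-bound heme. This needs neither glucose nor surface reductases, and larger batches leave more time for it.

To confirm it, extract hemin-free cells, add hemin to the clarified liquid anaerobically, and follow 557 nm for twenty minutes. A growing band shows reduction without intact cells.

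Elute the pellets with 600 µL of deoxygenated 10% pyridine in 0.2 M NaOH. Mix for one to two minutes and spin immediately, handling a few tubes at a time with identical timing. Only once the cells are gone, raise the pyridine to 20% by mixing 500 µL of supernatant with 125 µL of PBS and 375 µL of the 40% stock. Repeat scans should agree over fifteen minutes. Pyridine can still make cells leak, so repeat the spike test and check heme recovery. If background persists, try blocking thiols with 5 to 10 mM N-ethylmaleimide after incubation, before extraction. Avoid ferricyanide or air, which would also erase real reduction.

Calibrate with oxidized and dithionite-reduced standards in the new solvent. Ferric hemin added at extraction should stay mostly oxidized, ferrous heme should stay reduced, and the ice control should read low. Some signal can remain at time zero, so compare time-course slopes.

If that fails, measure reduction without pyridine, using the Soret shift in suspensions with an integrating sphere, or in sealed supernatants if enough hemin stays unbound. Repeat the existing measurements, since this background varies too much to subtract.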